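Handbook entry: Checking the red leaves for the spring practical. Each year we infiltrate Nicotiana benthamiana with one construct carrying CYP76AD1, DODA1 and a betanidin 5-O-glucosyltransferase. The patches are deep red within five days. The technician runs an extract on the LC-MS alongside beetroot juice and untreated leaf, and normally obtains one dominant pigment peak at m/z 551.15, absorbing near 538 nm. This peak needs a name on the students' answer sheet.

A hasty label of betanin would put the sugar in the wrong place if these leaves had received only CYP76AD1 and DODA1. Such leaves are expected to make mainly gomphrenin I, probably because a host enzyme glucosylates betanidin at position 6. The isomers share their mass and absorb alike, so that case requires retention times against both standards. Our construct supplies a 5-O-glucosyltransferase, however, so the routine check is enough.

1. Extract the m/z 551.1 trace from each run, because it shows the betanidin monoglucosides.
2. Confirm that untreated leaf lacks the peak, which ties the pigment to the infiltration.
3. Match the main peak's retention time to the main beetroot betacyanin, because beetroot is a dependable source of betanin. A smaller, slightly later peak shared with beetroot is normally isobetanin.
4. Treat any coeluting m/z 389.1 signal as a probable fragment, because betanin readily loses its glucose in the ion source.
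5. Write betanin on the answer sheet. The supplied enzyme sets the sugar's position, so no gomphrenin I standard is needed.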